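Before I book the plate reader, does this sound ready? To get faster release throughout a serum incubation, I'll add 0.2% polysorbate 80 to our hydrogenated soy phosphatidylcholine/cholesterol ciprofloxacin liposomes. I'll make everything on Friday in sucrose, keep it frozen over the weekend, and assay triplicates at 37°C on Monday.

Not yet, because you're putting a freeze between adding a release modifier and measuring its effect. Freezing can make a useful additive incompatible, and can slow release by crystallizing the cargo. On Monday you could find lumps, or slow release that you wrongly blame on too little surfactant.

Sucrose doesn't protect these liposomes from agglomerating with polysorbate 80. Polysorbate 20 and Brij 30 do freeze successfully with them, for reasons we don't understand, but swapping alone won't meet your aim. You would mainly get a burst, and then release at about half the unfrozen rate.

Skip the freezer and prepare the samples on Monday, with 0.2–0.4% polysorbate 20 under hypotonic conditions. Include a surfactant-free control and measure free drug at time zero, so that you can tell a faster rate from a higher starting point.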